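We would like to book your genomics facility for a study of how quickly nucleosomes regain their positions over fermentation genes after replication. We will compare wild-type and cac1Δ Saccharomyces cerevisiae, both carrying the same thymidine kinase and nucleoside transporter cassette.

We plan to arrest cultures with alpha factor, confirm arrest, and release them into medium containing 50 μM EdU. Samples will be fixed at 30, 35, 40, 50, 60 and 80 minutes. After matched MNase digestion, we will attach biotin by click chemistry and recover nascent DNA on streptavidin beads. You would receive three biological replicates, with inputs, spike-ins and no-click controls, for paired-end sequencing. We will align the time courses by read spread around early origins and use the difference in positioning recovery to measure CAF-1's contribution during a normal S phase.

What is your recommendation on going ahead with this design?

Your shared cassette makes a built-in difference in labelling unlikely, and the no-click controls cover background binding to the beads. But will both strains tolerate the same label equally? EdU is a chemically altered nucleoside that can stress replication, and cac1Δ cells already have impaired chromatin assembly and greater sensitivity to DNA damage. There is a real risk that a dose harmless to wild type activates the checkpoint and impedes S phase in the mutant. You would then credit CAF-1 with a difference partly caused by the label. Your inputs and no-click controls also contain EdU, so they cannot expose this, and aligning by read spread would adjust the timing without removing the stress.

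I recommend holding the booking until you have released both strains with and without 50 μM EdU, following DNA content by flow cytometry and Rad53 phosphorylation through 80 minutes. Go ahead only if the label leaves both measures unchanged in each strain. If it disturbs the mutant, switch both strains to a shift from heavy to light isotopes and separate replicated DNA on caesium chloride gradients, which leaves its chemistry unchanged.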